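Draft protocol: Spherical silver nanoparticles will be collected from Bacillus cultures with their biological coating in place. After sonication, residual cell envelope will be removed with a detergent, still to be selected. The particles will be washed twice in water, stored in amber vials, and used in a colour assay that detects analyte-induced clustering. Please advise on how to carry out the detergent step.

Comments: The contaminant and the stabilising coat are both cell material, so one cleaning agent can attack both. How much it extracts could be a poor guide to the damage, because a few molecules may do most of the stabilising. Silver that clusters during cleaning would give a high blank and a shrunken response, making a workable sensor look insensitive.

The grounds for suspicion come from bacterial selenium spheres, where mild Triton X-100 leaves more of the lipid-rich cap than boiling SDS and can nevertheless cause worse aggregation. Size after SDS ranges, without explanation, from unchanged to steadily increasing. Laboratories get mixed results even with selenium, so the choice for silver needs a pilot.

1. Divide each of three batches among no detergent, 2% Triton (27°C, 20 minutes) and 10% SDS (100°C, 30 minutes).
2. Wash all portions identically, keeping supernatants separate from pellets.
3. Assay particle-bound lipid, protein and carbohydrate per milligram dry weight, checking for optical interference from silver.
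4. Measure diameter, polydispersity and zeta potential in water, and inspect several fields by electron microscopy.
5. Judge coating loss and aggregation separately, and select a treatment only if the cleaned particles remain dispersed and still respond to the analyte.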